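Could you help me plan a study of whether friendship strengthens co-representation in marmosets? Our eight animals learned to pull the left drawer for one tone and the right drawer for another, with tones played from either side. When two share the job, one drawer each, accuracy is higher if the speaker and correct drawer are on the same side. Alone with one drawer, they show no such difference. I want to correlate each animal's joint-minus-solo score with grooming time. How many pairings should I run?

Check the solo baseline before choosing pairings. Marmosets taught always to pull something may pull the remaining drawer every time. With balanced trials, that gives 50% at both compatibility levels, so your score would subtract a meaningless zero.

Tabulate each animal's pulling rate for its own tone and the other tone, alone and paired. If both approach 100%, reward correct pulling and waiting with a central speaker until withholding is reliable, then repeat both conditions. The effect may now appear without a partner. Findings differ between labs, so let your retest decide whether there is anything social to correlate with grooming.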